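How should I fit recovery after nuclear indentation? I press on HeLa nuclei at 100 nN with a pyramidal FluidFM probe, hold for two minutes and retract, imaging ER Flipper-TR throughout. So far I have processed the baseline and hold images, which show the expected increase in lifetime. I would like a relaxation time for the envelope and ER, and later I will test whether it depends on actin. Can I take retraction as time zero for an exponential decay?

Look at the first frame after retraction before fitting anything. With a pyramid at this force, expect envelope and ER lifetimes to climb above their hold values. Pulling out probably stresses the cell again, since slow recovery alone could not push the signal upward.

For each cell, treat the envelope, ER and contact site separately and calculate:

Loading response = indented lifetime − baseline lifetime.

Withdrawal response = first lifetime after retraction − last lifetime in contact.

If the second number is positive, do not fit that rise as passive relaxation. Check that it exceeds drift in untouched cells and creep in cells kept indented for the same total time.

For your recovery and actin experiments, switch to a sharpened cylinder with a 1 µm aperture and a 50° bevel. Lifetime should then stay level or fall slightly on withdrawal. Cylinders also load the cell more locally and can expose actin effects that pyramids mask.

The evidence is limited to one cell line and setup, so measure the size and duration of your own rise in a pilot.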